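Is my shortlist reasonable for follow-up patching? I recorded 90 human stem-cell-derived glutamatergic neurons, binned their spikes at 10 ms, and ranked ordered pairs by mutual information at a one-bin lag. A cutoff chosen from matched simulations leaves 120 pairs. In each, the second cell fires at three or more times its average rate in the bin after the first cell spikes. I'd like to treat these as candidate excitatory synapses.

Yes, go ahead. Such rankings mislead when many high scorers are anticorrelated, with one cell's spike forecasting the other's silence. Those pairs are usually unconnected, and you would separate them out by the sign of the lagged correlation.

However, every target on your list at least triples its firing after the source spikes. All your pairs are already positive at the lag you scored, so a sign filter would remove none of them. Keep your ranking and calibrated cutoff, and start patching from the top to learn which candidates are direct connections.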